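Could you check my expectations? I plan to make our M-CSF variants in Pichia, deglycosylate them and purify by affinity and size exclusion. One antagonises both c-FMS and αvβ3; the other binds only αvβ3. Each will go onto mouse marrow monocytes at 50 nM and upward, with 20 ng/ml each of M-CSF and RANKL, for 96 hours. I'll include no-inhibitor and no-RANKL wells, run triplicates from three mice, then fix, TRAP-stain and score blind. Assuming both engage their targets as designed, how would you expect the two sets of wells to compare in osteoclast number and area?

I'd expect both to suppress osteoclasts, with the dual antagonist doing more. Blocking αvβ3 hampers migration, fusion and spreading, while blocking c-FMS also cuts precursor survival, proliferation and differentiation. Could toxic preparations mimic that? They would need to carry something harmful through both affinity and size exclusion, at levels that still matter after dilution into culture. That seems unlikely, and with the same scaffold and purification, any carryover should affect both similarly. Some cell loss with c-FMS blockade is expected anyway. So the expectation holds: relative to no-inhibitor wells, αvβ3-only wells should show smaller and probably somewhat fewer multinucleated TRAP-positive cells, and dual-antagonist wells the lowest number and area, with suppression increasing with dose.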